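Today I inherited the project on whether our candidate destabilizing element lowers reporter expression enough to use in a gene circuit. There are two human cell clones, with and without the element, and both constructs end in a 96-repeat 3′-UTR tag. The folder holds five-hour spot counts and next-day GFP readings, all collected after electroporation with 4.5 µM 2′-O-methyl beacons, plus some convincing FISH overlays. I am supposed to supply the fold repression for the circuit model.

The 4.5 µM loading is what catches my eye. That is around ten times what detection may need, and within the range where beacons bound along a 3′ UTR can drive up message and protein. Sparing the ribosome and avoiding RNase H does not make them inert. If they work by slowing decay, which is only suspected, they might mask the very effect I am measuring. I cannot assume the bias cancels between clones.

The overlays don't reassure me, because both colors label whatever RNA was there after loading. Nor do I know that these cells respond, as some lines don't and little is known about early time points.

I'll give both clones doses from 0.05 to 5 µM, fix at five hours, and see where the proportion of FISH spots with a beacon partner stops climbing. Other wells will go to quantitative RT-PCR and GFP cytometry at five and 24 hours, alongside wells electroporated with buffer alone. For each clone I want the bottom of the plateau, perhaps 0.4-0.8 µM, provided RNA and GFP match the buffer wells. I'll calculate repression from fresh data at that dose.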